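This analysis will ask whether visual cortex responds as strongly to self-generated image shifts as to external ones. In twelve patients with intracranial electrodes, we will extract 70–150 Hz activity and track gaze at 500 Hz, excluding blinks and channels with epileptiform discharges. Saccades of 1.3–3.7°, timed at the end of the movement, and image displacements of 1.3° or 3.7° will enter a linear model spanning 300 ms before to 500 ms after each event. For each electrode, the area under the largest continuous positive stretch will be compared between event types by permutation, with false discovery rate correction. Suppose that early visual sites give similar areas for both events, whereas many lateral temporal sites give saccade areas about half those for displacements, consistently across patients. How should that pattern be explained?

We will interpret this pattern as a reduced response to self-generated image shifts in lateral temporal cortex, with early visual cortex responding about equally to both kinds of shift. Similar early responses indicate that the two events provide comparable visual drive, so the reduction probably arises later in processing.

Could timing saccades at their end create the difference? Saccades of 1.3–3.7° last roughly 20–35 ms, so onset alignment would move the response by about that much and change its smearing by only around 10 ms. Both are small relative to the 800 ms window, which includes the movement itself. Shifting or slightly broadening a response also largely preserves its area. Alignment therefore cannot plausibly halve the temporal responses while sparing the briefer early visual ones.

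We will report the saccade-to-displacement ratio by region and patient. The pattern would fit a corollary discharge that discounts the predicted consequences of eye movements, although this comparison will not identify the signal's source or separate it from greater attention to unexpected displacements.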